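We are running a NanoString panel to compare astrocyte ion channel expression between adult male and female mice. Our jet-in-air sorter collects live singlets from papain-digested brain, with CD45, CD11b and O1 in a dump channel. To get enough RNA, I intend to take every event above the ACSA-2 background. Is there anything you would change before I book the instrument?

Taking every event above background is what catches my eye. That includes ACSA-2-intermediate material, whose neuronal and endothelial RNA your probes will count. Your dump channel misses both sources, and even dead neurons can leave fragments that register as live singlets. Display the intermediate and high populations separately on forward versus side scatter, use the contrast to set your cutoff, and sort only high cells, pooling mice within each sex if RNA is short. Expect very little of either contaminant, but evidence is sparse, so verify Snap25 and Pecam1 depletion against unsorted suspension.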